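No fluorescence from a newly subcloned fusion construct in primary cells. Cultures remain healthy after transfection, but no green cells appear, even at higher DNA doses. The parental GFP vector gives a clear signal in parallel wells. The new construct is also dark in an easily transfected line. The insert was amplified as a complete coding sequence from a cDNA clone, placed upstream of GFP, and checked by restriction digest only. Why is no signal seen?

Most likely, the insert still carries its own stop codon. A complete coding sequence normally includes it, so translation would end before reaching GFP, and a restriction digest would not reveal this. The bright parental vector and the failure in an easy line both point to the construct, so more DNA will not help.

The causes to consider, in order, are these:

1. The stop codon was retained. Check the reverse primer you ordered, which takes only minutes. If the stop is there, remove it by site-directed mutagenesis or reamplify without it.
2. GFP is out of frame. Translate the predicted sequence from the insert's start codon through the linker and GFP, then add or remove one or two bases at the junction as needed.
3. The clone has another defect, such as a PCR mutation, a reversed insert or a poor start context. Pick another clone, or rebuild with a proofreading polymerase and a Kozak sequence.
4. The fusion is made but is unstable, misfolded or secreted. Consider this only if the sequence is correct, and try a flexible glycine-serine linker of 10 to 15 residues or move GFP to the other end, keeping any signal peptide first.

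Send the plasmid for whole-plasmid sequencing, or Sanger sequence the insert and both junctions, before transfecting again. That should settle the first three possibilities together.

If doubt remains, blot lysate from the easy line with antibodies against GFP and your protein. Extra protein at its native size without a GFP band indicates termination before GFP. A band about 27 kDa larger, seen with both antibodies, means the fusion is made but fluoresces poorly. No product suggests failed expression, degradation or secretion, so check the medium too.

Test the corrected clone in the easy line before spending more primary cells, and expect it to be dimmer than GFP alone. If the protein will not tolerate a fusion, use a small epitope tag with separately expressed GFP.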